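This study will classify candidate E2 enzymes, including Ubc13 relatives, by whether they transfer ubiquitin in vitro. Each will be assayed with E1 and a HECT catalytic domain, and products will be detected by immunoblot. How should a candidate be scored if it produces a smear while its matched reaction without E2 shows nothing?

Scoring it positive could admit a noncatalytic protein. Sparse evidence shows this pattern with one truncated human HECT ligase, so we will check ours.

Every candidate will run beside an equal concentration of its folded, independently purified catalytic cysteine-to-alanine mutant. Charging will be judged from a reduction-sensitive band shift, without ligase or partners. Ubc13 relatives will undergo ligase assays with their variant partner present and absent, and monoubiquitination and free chains will count as product.

Candidates whose mutants also smear will remain unresolved. We will score transfer only when a candidate charges and mutation abolishes its product.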